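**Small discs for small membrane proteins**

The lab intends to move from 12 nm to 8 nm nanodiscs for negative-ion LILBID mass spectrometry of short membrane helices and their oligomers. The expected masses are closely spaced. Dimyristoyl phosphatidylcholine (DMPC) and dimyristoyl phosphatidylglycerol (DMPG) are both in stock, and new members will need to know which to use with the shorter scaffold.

1. Start with DMPG. Despite its charge, it leaves roughly half as many lipids on empty-disc scaffolds as DMPC, judging from peak widths.
2. Do not count on disc size alone. Shrinking to 8 nm removes only a few more of either lipid.
3. Keep the chains dimyristoyl, since dioleoyl versions of these lipids are retained about equally.
4. Check each protein's activity and oligomeric state, because changing lipid can alter them.
5. Adopt 8 nm DMPG discs for every protein that passes those checks.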